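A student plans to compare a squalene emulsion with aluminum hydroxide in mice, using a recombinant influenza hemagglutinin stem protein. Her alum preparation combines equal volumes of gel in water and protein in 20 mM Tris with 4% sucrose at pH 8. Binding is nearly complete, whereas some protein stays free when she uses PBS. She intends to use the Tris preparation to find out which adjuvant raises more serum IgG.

Question 1: What is the ionic strength of her injection, and why does it matter?

Answer: Use I = ½Σcz², where c is concentration and z is charge. Mixing leaves 10 mM Tris, about half protonated, with matching chloride. Sucrose is uncharged, so I ≈ ½(5 + 5) = 5 mM. Alum this short of salt may underperform despite excellent binding, making the emulsion look better than it is.

Question 2: What should she prepare instead?

Answer: Her first choice should finish at 5 mM Tris, 2% sucrose and 140 mM NaCl, pH 8, with adsorption and folding rechecked and handling standardized. PBS remains a candidate even if about a quarter of the protein stays free.

Question 3: What should settle her choice?

Answer: Antibody responses should, because binding does not rank potency. She can give 0.1, 1 and 10 µg of antigen with constant aluminum, include protein-only controls and measure IgG after every injection. Support for adding salt is narrow, so keeping a low-salt group lets her test it herself.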